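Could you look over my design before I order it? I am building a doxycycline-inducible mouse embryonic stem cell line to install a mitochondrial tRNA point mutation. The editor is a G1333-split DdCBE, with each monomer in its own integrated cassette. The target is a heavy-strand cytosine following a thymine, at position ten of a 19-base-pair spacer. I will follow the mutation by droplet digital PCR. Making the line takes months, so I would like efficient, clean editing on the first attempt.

Give G1333-C to the light-strand TALE and G1333-N to the heavy-strand TALE. Editing favours the strand opposite the one recognized by the TALE carrying G1333-C, so guessing could leave you with a weak line. The supporting evidence comes from one mouse line, so test both orientations transiently before integrating.

Your droplet assay will miss edits elsewhere, so also sequence the whole mitochondrial genome against untreated cells. If off-target editing is raised, a 3′ hammerhead ribozyme, T2A linkage or both can lower expression and bring it near background. Then confirm that target editing remains sufficient.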